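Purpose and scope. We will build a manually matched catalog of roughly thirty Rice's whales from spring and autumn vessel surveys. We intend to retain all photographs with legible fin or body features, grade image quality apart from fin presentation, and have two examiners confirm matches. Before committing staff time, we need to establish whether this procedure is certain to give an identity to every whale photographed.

Expected performance. Some whales will remain unidentified. The procedure is nevertheless practical at this scale and preserves evidence that a broadside-only rule can lose, because depressed cookiecutter scars can stand out in oblique frames and help match animals with non-distinctive fins.

Screening. No frame will be rejected for angle or distance while its features remain legible. Focus and contrast will determine image quality, with angle and fin visibility added only for the fin grade. Marks will be inspected before any rejection.

Matching. Confirmation will need both examiners' agreement and one conspicuous feature, plus multiple body marks wherever the fin is non-distinctive. Matches on outline alone will use complete broadside or slightly angled fins.

Field practice. Angle itself may not be what makes the scars clear. We will seek oblique views deliberately only if they outscore broadside views of the same scars and surfacings, at similar distance and focus, when shuffled and rated by two examiners unaware of the hypothesis.

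Decision. We will adopt the procedure and list unresolved sightings alongside confirmed identities.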